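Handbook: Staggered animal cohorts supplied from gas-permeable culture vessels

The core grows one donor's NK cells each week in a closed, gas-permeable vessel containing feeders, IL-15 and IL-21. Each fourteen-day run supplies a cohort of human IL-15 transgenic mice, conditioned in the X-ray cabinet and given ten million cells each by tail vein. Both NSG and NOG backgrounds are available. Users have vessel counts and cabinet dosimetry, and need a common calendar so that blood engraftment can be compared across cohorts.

The essential step is a cytokine-free finish to every run. Feeding until harvest delivers activated cells that release interferon-gamma, and recipients can lose weight within 48 hours. Some donors cause losses severe enough to remove much of a cohort. Depleting T cells addresses later graft-versus-host disease and is no substitute.

1. Seed more cells than you need, because numbers may drop at the end. Use first-cycle cultures, which engraft better than thawed, re-expanded stocks.
2. On day 10, weigh and irradiate the mice. NSG-IL-15 animals generally tolerate 1.5 Gy. Begin at 0.9 Gy for NOG-IL-15 animals, which recover poorly from the higher dose, and confirm the setting in this cabinet.
3. On day 12, drain the vessel, wash the cells and reseed in medium containing no cytokines, including IL-15. A partial exchange leaves cytokine behind. Use identical timing each week so that cohorts remain comparable, and keep a small sample on cytokines as a reference.
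4. On day 14, recount live cells and stain both samples. Lower CD69 with retained CD16, NKp46, NKG2D and CD38 indicates that activation has subsided while key receptors remain.
5. Weigh the mice at injection and every day afterwards, inspecting them closely at 24–48 hours, when the reaction appears.
6. Precede each new donor's cohort with a pilot that includes irradiation-only mice. Support for this approach is thin and findings elsewhere are mixed, so check for steady weight and undetectable plasma human interferon-gamma. If only cell recipients lose weight, lengthen the rest towards four days, provided viability holds.
7. Count human CD45-positive, CD56-positive blood cells weekly. Resting should not reduce engraftment. Expect a peak in the second week, persistence for about a month and wide donor variation.

Add an unrested arm if marrow homing matters, since that effect is unknown. Validate separately for hosts lacking human IL-15.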